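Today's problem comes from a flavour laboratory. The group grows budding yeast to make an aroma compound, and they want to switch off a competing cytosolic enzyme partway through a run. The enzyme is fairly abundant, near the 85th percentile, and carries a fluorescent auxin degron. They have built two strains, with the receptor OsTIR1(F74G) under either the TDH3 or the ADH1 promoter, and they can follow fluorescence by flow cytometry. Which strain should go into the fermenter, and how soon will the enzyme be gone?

Many of you will vote for TDH3, since it makes far more receptor. I would take ADH1. That moderate promoter already supplies enough, and the excess from TDH3 can destroy more enzyme before treatment while leaving more behind afterwards. Perhaps surplus receptor occupies the target and the ubiquitin ligase separately, so that fewer are bridged, but that is unproven.

With ADH1, an enzyme of this abundance can drop by about 90% in half an hour and over 95% in an hour. Those expectations rest on a few proteins in laboratory yeast, and the TDH3 penalty varies with the target, so check both strains in the production medium.

Give growing cells 0.5 µM adamantyl-auxin and read the signal F at 0, 15, 30, 60, 90 and 120 minutes. Also read untagged cells, B, and tagged cells without receptor, N. The fraction remaining is (F(t) − B)/(F(0) − B), and the loss before treatment is 1 − (F(0) − B)/(N − B). Keep the strain that leaves least enzyme when you need it gone, provided its untreated loss is acceptable.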